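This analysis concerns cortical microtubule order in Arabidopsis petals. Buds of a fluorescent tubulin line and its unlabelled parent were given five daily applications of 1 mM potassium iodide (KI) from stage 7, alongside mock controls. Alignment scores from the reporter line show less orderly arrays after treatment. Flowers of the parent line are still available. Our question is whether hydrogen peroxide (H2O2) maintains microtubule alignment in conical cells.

The usual analysis would confirm that H2O2 fell and assign the disorder to that fall. This assumes superoxide stays constant because it lies upstream. However, days of KI can increase the superoxide signal in mature petals, leaving two candidate causes.

We will therefore divide unlabelled stage 14 petals between two 30-minute stains in 50 mM phosphate buffer, pH 7.4. Superoxide will be assessed with 40 µM dihydroethidium (DHE), and H2O2 with 10 µM CM-H2DCFDA followed by three washes. A repeat batch will include 5 mM n-propyl gallate, a superoxide scavenger that should dim DHE.

Detector settings will be fixed using the groups expected to be brightest, which are KI for DHE and mock for CM-H2DCFDA. For each dye, we will measure the middle of the adaxial blade, subtract background and calculate treated intensity over mock.

The superoxide rise rests on images, and other laboratories' findings are mixed, so we will establish its direction and size ourselves. If DHE rises as CM-H2DCFDA falls, we will conclude that disorder accompanies a shifted balance of the two species, without naming either as the cause.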